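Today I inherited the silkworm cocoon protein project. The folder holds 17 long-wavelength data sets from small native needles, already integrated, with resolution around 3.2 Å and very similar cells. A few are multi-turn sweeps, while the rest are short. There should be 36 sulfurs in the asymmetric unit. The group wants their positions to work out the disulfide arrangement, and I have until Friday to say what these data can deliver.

Most people would run AIMLESS, rank the crystals by anomalous correlation, and drop the worst. I would probably be ranking noise, since useful crystals can individually score zero or a little below. And with differences near 1%, leftover scaling error could flatten the combined signal too, whatever my multiplicity.

So my first job is the merge itself. I'll check indexing and put all 17 unmerged sets into phenix.scale_and_merge, with Friedel mates apart, to get local scaling and weights that protect the anomalous differences. I must lower minimum_datafile_fraction beneath my smallest-to-largest observation ratio, or the short sweeps may disappear.

Next I'll run SHELXC, cut at d″/σ of about 1.3–1.4, and allow SHELXD 10,000 trials. I'll believe a separate high cluster in CCall against CCweak once density modification supports it.

This route has a thin track record, so I'll search a conventional merge too. Only if the Phenix data also look weak will I ask for more long, gentle sweeps, aiming for multiplicity of a few hundred and overall I/σ well over 100.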